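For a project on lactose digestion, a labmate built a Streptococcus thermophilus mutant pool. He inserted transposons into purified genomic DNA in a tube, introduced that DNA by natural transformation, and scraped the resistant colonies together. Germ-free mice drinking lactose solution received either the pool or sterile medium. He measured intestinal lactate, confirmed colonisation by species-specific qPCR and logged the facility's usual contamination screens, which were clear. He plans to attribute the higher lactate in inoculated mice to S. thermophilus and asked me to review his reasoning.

The detail that matters is that the transposons entered the cells as naked DNA. S. thermophilus was the only living organism in the transformation, so his reading is sound.

Had he delivered them by conjugation, I would have hesitated. An E. coli donor usually resists the selecting antibiotic, and withholding the diaminopimelic acid it needs does not always eliminate it. Survivors get scraped up with the mutants and meet little competition in a germ-free gut, where they can make or consume lactate. Neither streptococcal qPCR nor sterile control mice would reveal them, so both the inoculum and the animals would need testing for the donor.

Natural transformation involves no such partner. He has no reason to add donor-detection plates, a second counterselection or sequencing to look for carryover, and he can finish in the ordinary way.

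1. He should confirm that the lactate readings fall within the assay's calibration range and express them per gram of contents, using the same intestinal segment in every mouse.

2. He should convert the qPCR signal to S. thermophilus genome copies per gram using his standard curve, so readers can see how well the mice were colonised.

3. He should compare inoculated mice with the controls that drank the same lactose solution, accounting for cage, and give the size of the difference with a confidence interval.

4. He should describe the transformation and the routine contamination screens in his methods. A reader who sees only "transposon library" might otherwise assume that a mating was involved.

5. He should state the conclusion directly: colonisation with the S. thermophilus pool raised intestinal lactate in mice drinking lactose.

I would approve the analysis with no additional experiments.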